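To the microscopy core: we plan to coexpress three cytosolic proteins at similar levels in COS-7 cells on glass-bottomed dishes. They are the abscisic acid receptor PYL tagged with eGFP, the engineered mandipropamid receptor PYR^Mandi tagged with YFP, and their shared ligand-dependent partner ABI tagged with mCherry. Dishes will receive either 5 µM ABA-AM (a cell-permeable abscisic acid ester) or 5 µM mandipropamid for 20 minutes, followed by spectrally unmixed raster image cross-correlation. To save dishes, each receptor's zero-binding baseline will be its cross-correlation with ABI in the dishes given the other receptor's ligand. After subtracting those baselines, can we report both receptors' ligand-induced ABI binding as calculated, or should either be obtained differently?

The subtraction assumes that each receptor is entirely unresponsive to the other's ligand, and the two halves of that assumption are not equally secure. PYL is a natural abscisic acid receptor whose pocket was never adapted to mandipropamid. Recognition of that compound required several engineered substitutions, so mandipropamid should leave PYL close to its unbound state.

PYR^Mandi has a different history. It was derived from an abscisic acid receptor and retains the same gate and ABI interface. Its mutations strongly disfavour the original ligand, but that does not guarantee zero response here. ABA-AM enters cells readily and is cleaved to a charged acid that can accumulate, so 5 µM in the dish does not cap the cytosolic concentration. Abundant ABI could further stabilize a weak ligand-receptor complex. Any such binding would be defined as zero and subtracted from the mandipropamid response, understating it. The design could not reveal this, because it contains no ligand-free condition.

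Competition is a smaller concern. With three proteins at similar levels, the activated receptor sequesters ABI and could suppress the other's basal association. That matters only to the extent that basal binding is appreciable, but it is another way in which a treated cell differs from an unstimulated one.

The optical objections are less persuasive. The eGFP and YFP spectra overlap heavily, yet spectral unmixing is designed for this, and both correlations of interest are with the well-separated mCherry. Residual leakage between the receptor channels could put a little of one's binding into the other's baseline, which a ligand-free measurement also avoids. Incomplete mCherry maturation lowers the amplitudes throughout and does not invalidate a relative change.

Obtain the PYR^Mandi baseline differently, by imaging the same dishes before adding ligand. Its response to ABA-AM is an unproven risk, but plausible enough that I would not accept that condition as zero. PYL's proposed subtraction is probably sound, but since these readings supply both baselines without extra dishes, report both receptors against their pre-ligand values.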